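Can a preference change while behavior stays the same? Hybrid male fruit flies given a chromosome segment from another species may reject its females as completely as ever, probably because several cues each suffice. Their altered preference can emerge with less strongly rejected hybrid females. A response pinned at its extreme hides changes beneath it.

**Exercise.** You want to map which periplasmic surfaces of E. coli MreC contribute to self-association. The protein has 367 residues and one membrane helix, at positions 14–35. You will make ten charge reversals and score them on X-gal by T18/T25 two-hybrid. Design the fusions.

**Solution.** Surfaces will be dismissed whenever color persists, but a reporter at its extreme can ignore considerable weakening. Whole MreC resembles the strongly rejected female, since every variant may give the same answer. Membrane crowding or bridging partners might explain this. Your map could miss a real interface.

The counterpart of the hybrid female is the anchorless domain, expressed in the cytoplasm. Attach T18 and T25 to the N-terminus of residues 33–367, which retains the membrane-proximal region, and omit any signal peptide. Place each reversal in both fusions. Check for a strong wild-type signal against empty vectors, and map the reversals that lose color while remaining intact on an immunoblot.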